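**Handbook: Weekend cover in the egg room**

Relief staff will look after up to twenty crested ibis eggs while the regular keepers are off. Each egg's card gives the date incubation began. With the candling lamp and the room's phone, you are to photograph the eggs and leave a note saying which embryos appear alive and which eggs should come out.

1. **Work out each egg's age.** Every sign depends on it. Score Days 6–24, and do no routine candling beyond Day 25.
2. **Photograph both ends each day, in darkness, with the heat-free lamp.** Finish within 3 minutes to limit time outside the incubator.
3. **Above all, compare the blunt-end air-cell rim with the reference pictures.** A well-defined rim is strong evidence of life that the poultry vessel rule misses. It emerges across Days 7–12, so a smudged rim suggests death or infertility only afterward.
4. **Inspect the shadow from the sharp end.** Solid darkness with a distinct border adds support for life.
5. **Note any vessels.** Expect them around Days 13–20, followed by normal regression. A missing blood ring is no reassurance, as uncontrolled observations indicate that ibis embryos also die without one.
6. **Return suspect eggs to the incubator.** Around one beginner's verdict in five or six is mistaken.
7. **Book those eggs for recandling on Monday.** Ask the keeper to look for stalled growth, shifting shadows and fluid running into the air cell on tilting before taking any out.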